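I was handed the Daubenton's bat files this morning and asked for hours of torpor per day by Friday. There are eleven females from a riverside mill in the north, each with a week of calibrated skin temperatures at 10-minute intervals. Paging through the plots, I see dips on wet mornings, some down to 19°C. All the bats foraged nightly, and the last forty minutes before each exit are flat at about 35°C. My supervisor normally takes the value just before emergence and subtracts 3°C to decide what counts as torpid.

Can I trust that evening value to represent a warm bat? I couldn't if these females had stayed cold for days or flown with their tags still reading low. The cutoff would then sink and I would miss torpor. But they all level off near 35°C before every exit, which is exactly the warm reference I need.

I'll use my supervisor's rule, then. Each bat gets her own pre-emergence value minus 3°C, so roughly 32°C. I'll count runs of at least two readings below that and total their durations for each day.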